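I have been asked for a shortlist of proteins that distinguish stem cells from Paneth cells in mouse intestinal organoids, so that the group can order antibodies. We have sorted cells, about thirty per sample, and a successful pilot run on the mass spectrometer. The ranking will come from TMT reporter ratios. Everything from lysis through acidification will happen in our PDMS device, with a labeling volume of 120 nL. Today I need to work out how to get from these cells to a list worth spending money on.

My ranking depends on recovering every sample, and the step that threatens this is the quench. The usual hydroxylamine followed by formic acid can darken PDMS and create bubbles. Displaced sample could leave me with weak or missing reporter signals. I will quench with Tris, which consumes spare TMT and avoids the bubbling without a change of buffer.

1. I will coat the channels with 0.01% dodecyl maltoside for an hour, then rinse and dry. An albumin coating would compete for tag and could cost me most of my identifications.
2. I will lyse and digest without protease inhibitors, since they reduce cleavage.
3. I will label for an hour with TMT freshly prepared in 10% acetonitrile and 100 mM TEAB. Neat acetonitrile escapes through PDMS.
4. I will add 200 mM Tris at pH 8 to reach 50 mM. The addition is current volume × target / (stock − target), or 120 × 50 / 150 = 40 nL.
5. I will shake for a whole hour, since mixing alone may take 20 minutes.
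6. I will add 160 nL of 10% formic acid for 5% final, so I need 320 nL of space. With acid-cleavable surfactant, I will allow 55 minutes at 40 °C.
7. I will pool, desalt on C18, and acquire the spectra.

The evidence against hydroxylamine is qualitative and limited to one platform, and these Tris conditions may not be optimal. I will first photograph each addition in a blank device, looking for chambers that stay clear in acid. In another rehearsal, I will add unlabeled peptide after the quench. Any tagging means I need more Tris or more time.

Finally, I will search with TMT as a variable modification and count fully labeled matches separately, because counting anything with a tag overstates success. Then I can rank proteins by their ratios across replicates.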